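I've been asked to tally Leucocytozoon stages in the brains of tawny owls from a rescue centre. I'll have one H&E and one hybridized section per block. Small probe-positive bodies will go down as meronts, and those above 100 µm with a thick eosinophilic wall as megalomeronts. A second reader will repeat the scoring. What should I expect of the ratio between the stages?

Both readers will be sorting by size and border, so we could agree and both be wrong. Whatever happens to share the target's form gets added to its count. I remember this from pollen scoring, where stained blobs, probably expelled cytoplasm, are read as viable grains and push viability up.

In my sections, many ordinary meronts could sit inside one vessel and look like a single 300 µm megalomeront, probe signal included. Each case would add one false megalomeront and subtract many meronts. So I expect any bias to favour megalomeronts, though too few clusters have been described to say how much.

I'll request adjacent 2 µm sections for smooth muscle actin, starting with clone 1A4 at 1:500 and adjusting on normal vessels. Actin labeling together with a cellular lining, luminal erythrocytes and branches will mean a meront cluster. I'll hunt through further levels for an enlarged host cell with a central body before writing "megalomeront", and keep unresolved bodies out of the ratio.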